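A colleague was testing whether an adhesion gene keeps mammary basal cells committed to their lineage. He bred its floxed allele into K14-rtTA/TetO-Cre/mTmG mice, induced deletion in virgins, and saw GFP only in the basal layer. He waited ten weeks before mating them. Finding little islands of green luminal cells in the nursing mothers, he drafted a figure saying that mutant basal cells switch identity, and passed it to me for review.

Most people would first point to the long washout as proof of ancestry, but it offers no protection here. Pregnancy can bring on doxycycline-independent recombination in luminal cells with this driver, so his legend should say "probable leak" for now. He needs mothers of identical genotype, parity and lactation day that never received doxycycline. He should score luminal clones per epithelial area for each animal and subtract the control mean from the induced mean. That also measures this sparsely documented leak in his own strain. Without an excess, the islands give no evidence of switching.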